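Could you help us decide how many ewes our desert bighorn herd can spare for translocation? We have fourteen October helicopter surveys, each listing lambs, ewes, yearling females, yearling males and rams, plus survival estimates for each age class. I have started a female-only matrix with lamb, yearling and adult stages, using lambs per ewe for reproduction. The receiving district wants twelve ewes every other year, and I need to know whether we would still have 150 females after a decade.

Rebuild recruitment before testing removals. Aerial observers often enter yearlings of both sexes as ewes, even when the form has yearling columns. This dilutes lambs per ewe by a different, unknown amount each flight. Applied only to adults, that ratio can cut projected growth by a few percentage points, enough to make an affordable removal look unsafe.

1. Recalculate each year as R = lambs / (ewes + all yearlings, including unsexed ones). Confusing those classes cannot change this total.

2. Predict female lambs as 0.5 × R × (A + 2Y), using modeled adult and yearling females from the same October. Yearlings enter because they are in the denominator, although they do not breed. Doubling supplies the males.

3. With lamb, yearling and adult survivals SL, SY and SA, make the top row [R × SL, 0.5 × R × SY, 0.5 × R × SA], using next October's R. The first entry is doubled because lambs will be yearlings by then.

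4. Confirm that the formula recovers the lambs in a herd of known composition, then simulate your removals.

Doubling assumes that flights encounter equal numbers of each yearling sex. Evidence for misclassification is mostly indirect, so check your yearling counts against the previous year's lambs times survival.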